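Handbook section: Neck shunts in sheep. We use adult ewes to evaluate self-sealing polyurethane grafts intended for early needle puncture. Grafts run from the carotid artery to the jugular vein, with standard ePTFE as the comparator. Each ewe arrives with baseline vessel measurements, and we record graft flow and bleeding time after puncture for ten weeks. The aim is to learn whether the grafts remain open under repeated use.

1. Implant one graft per ewe, randomizing material and side. A left-right comparison is economical, but either material may narrow its outflow vein. In goats, narrowing of both jugulars can cause brain edema within roughly four weeks.
2. Keep the other jugular intact. It provides reserve drainage for the head, although it will not protect the grafted vein.
3. Check the risk locally before approving any two-sided protocol. Goat findings are sparse and inconsistent between labs, and sheep may have different collaterals. Set neurological humane endpoints and watch a small initial group well into the second month.
4. Include both outflow veins in weekly ultrasound, because a flowing graft does not prove adequate drainage. If both narrow, obtain veterinary review promptly and shorten the scan interval.
5. Treat a swollen head, dullness, head pressing, ataxia, blindness or seizures as an emergency. Brain injury need not wait for occlusion.
6. After an early death, examine the brain and venous anastomoses, and keep that ewe in the patency count. Omitting stenosis losses flatters the graft.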